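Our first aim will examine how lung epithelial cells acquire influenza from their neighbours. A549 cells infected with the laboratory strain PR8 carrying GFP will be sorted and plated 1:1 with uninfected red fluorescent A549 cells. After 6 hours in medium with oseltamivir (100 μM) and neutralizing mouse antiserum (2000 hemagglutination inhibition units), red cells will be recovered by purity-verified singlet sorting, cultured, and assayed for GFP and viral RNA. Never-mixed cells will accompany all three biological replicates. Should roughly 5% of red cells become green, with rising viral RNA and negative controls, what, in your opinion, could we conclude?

The GFP signal begins in an infected donor and can leave as free virus, surface-bound virus, cytoplasmic contents or debris. Free virus could mimic direct transfer, but oseltamivir restricts its release, and whatever escapes meets a large excess of neutralizing antibody. Infecting one red cell in twenty within six hours would require substantial failure of both barriers, which is unlikely with antiserum matched to PR8.

Oseltamivir does leave virions tethered to donors, and these accompany the red cells through harvesting, when the inhibitors may be washed away. Never-mixed controls cannot reveal infection at that step. However, exposed virions should already be coated with antibody, which will largely remain bound during brief, cold handling. Keeping antiserum present until sorting, and including donors and recipients mixed only at harvest, would measure this probably small contribution.

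Finally, a red cell could become green by swallowing donor material, or a donor could slip through the sort. Verified singlet purity makes contamination near 5% implausible. Engulfed GFP and inert RNA should decay, so they cannot explain rising viral RNA, although fragments carrying functional viral ribonucleoproteins remain a possible vehicle for real infection. Because the RNA is measured in bulk, its rise does not prove that every green cell supports replication.

The reasonable conclusion is that red cells acquired functional influenza genomes from their neighbours by a route resistant to oseltamivir and neutralizing antibody, most likely cell-associated transfer. The result would not distinguish nanotubes from virions passed across sheltered contacts or uptake of infected fragments, nor show that recipients release infectious progeny. A matched transwell or supernatant-transfer arm would test whether close contact is required, and imaging would be needed to identify the route.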